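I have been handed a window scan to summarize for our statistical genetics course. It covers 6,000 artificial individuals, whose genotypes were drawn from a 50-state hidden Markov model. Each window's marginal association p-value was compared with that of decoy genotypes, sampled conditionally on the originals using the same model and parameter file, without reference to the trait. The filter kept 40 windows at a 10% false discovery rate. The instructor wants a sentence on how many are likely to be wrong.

Most people would multiply 0.10 by 40, and I should consider whether that works. With real sequences, hidden Markov knockoffs scored by marginal p-values can overshoot the target, for common variants too, probably because the fitted model misses some correlation with causal sites. That would send me to sequential regression knockoffs and a calibration run. These genotypes, however, came from the very model that made the decoys, so there is no mismatch. I will multiply as usual and report roughly four false windows, noting that the guarantee bounds the average fraction over repeated scans.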